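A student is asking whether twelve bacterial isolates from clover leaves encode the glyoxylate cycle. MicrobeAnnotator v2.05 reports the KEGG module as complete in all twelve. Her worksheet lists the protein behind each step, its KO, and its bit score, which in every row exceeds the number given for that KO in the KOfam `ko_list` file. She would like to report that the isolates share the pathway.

Each call originates in a comparison between a protein and a profile, and completeness equals the steps filled divided by the steps required. When a profile has no threshold, this annotator accepts any match, inflating the numerator unless that KO is removed or rescored.

Here, every supporting KO has a numeric threshold, and every hit exceeds it. Hence no untested match contributes to the numerator. With no steps missing, recovering weaker homologs could not raise it either. The ordinary calculation stands, and she can report the cycle as predicted complete in all twelve.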